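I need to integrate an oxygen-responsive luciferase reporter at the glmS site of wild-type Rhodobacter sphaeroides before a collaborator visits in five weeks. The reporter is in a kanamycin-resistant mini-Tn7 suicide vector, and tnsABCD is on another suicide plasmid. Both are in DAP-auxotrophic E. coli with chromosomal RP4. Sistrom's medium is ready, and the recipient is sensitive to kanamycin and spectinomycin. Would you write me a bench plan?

Ordinarily you would mix your two donors with the recipient, but in wild-type R. sphaeroides that can produce no colonies, even with RP4 in both donors. Start two routes now.

First, add a DAP-auxotrophic helper carrying pEVS104, which improves recovery by an unknown mechanism. Wash all cultures and adjust them to OD600 3. As a starting point, combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g and spot on antibiotic-free DAP agar at 30°C, trying four-hour and overnight matings. Resuspend in 1 mL and plate dilutions plus the concentrated remainder on Sistrom's kanamycin agar without DAP.

Second, introduce a spectinomycin-resistant pBBR1 plasmid constitutively expressing tnsABCD into the recipient. This helps substantially, probably because transient transposase expression is limiting. Grow it with 25 µg/mL spectinomycin, wash, and mate in the reporter. Grow integrants unselected for a day and patch twenty, expecting roughly a third to have lost the plasmid.

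Both measures rest on limited evidence, so run several matings and compare resistant CFU per viable recipient. Confirm junctions by PCR and check luminescence.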